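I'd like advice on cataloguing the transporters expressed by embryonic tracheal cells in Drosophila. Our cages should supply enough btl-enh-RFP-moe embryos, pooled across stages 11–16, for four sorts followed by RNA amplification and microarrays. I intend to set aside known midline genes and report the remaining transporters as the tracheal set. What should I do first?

First test a few small sorts. This preparation enriches trachealess just twofold or so, and other tissues' transcripts persist after midline genes are removed.

Gate using nonfluorescent control embryos. Run qPCR on sorted and unsorted cells for trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm, choosing specific markers clearly present beforehand. Tracheal markers must jump, and the rest, barring midline, must nearly disappear.

Failing that, try a more tracheal-specific label, gate harder and discard clumps. The payoff is unknown, so recheck. Build your catalogue from a passing sort, keeping the midline filter.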